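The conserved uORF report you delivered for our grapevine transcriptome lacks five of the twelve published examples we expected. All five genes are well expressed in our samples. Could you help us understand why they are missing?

The likeliest explanation is that the transcript models for those five genes lack the relevant part of the 5′ leader, although I can't confirm that without tracing them through the run. Even highly expressed genes often have truncated 5′ ends in an assembly, or are represented by an isoform without the uORF.

The quickest check is to search the five published peptides against the transcript FASTA with tblastn, with low-complexity filtering off and a permissive E-value of about 10. If a uORF is absent, locate it in the grapevine genome and inspect your read coverage. Reads connecting it to the gene would justify extending the model, and 5′ RACE can settle doubtful cases.

If it is present, our analysis probably dropped it. It may have missed the ORF definition because it is very short, overlaps the main ORF or starts at a non-AUG codon, as the GDP-L-galactose phosphorylase uORF does. Otherwise, it may have failed a conservation threshold or been mistaken for part of the main protein. Real uORFs can be fused to the main ORF in about a quarter of homologous transcripts, so we should check that any fusion filter allows for that. Those cases call for adjusting the responsible rule and rerunning everything, since unknown candidates would be affected too.

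Please send the five gene IDs and their references so we can identify where each was lost. Until then, don't treat absence from the report as evidence that a gene lacks a conserved uORF.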